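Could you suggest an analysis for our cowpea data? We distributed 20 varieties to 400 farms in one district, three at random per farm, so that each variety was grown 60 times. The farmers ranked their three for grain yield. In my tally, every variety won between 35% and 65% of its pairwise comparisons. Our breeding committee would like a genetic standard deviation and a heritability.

The usual approach is to estimate variety means from the ranks and pass them to a weighted mixed model. Its flaw appears when genetic SD is around twice residual SD or more and replication is limited. The best and worst varieties then nearly always win or lose, receive huge variances and almost no weight, and leave the SD too low.

Your varieties all win and lose often, which points to a ratio well below one. About 30 farms per variety generally suffice there, and you have 60, so go ahead as usual.

1. Fit a Thurstonian model, which treats each ranking as the order of unseen yields with normal errors. Fix the residual variance at one and a reference variety's mean at zero.

2. Invert the observed information matrix for the covariances of the estimated means m.

3. Give each variety a quasi-variance q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]². This makes the choice of reference nearly irrelevant.

4. Plot q against m as a routine check. Expect a flat pattern or a shallow U, and keep all the varieties.

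5. Fit mj = intercept + gj + ej by REML, with random variety effects g and weights 1/q. The square root of the variance of g is your genetic SD, in residual SD units.

6. Compute Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise variety differences.

7. To gauge precision, simulate your layout at and above the estimated SD, convert to ranks and repeat both fits, noting any bias or failures.

Report the SD without adjustment. Heritability will probably be lower than weighed harvests would give, and a value below about 0.25 is unreliable and may be overstated.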